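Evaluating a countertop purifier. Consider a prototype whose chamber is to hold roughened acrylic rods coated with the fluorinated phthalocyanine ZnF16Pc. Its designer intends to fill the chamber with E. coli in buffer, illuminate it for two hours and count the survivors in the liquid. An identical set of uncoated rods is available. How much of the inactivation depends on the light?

Ordinarily one subtracts the uncoated control, but here that understates the effect by removing a loss the coated rods largely lack. Bare rods roughly halve the count even in darkness, while coated rods scarcely lower it until lit. Perhaps the coating stops cells sticking to the rough plastic, or perhaps the coating solvent and washes change its surface. Test both sets, lit and unlit, and compare their dark losses. Where these differ, report the bare loss separately and calculate the effect as the coated rods' lit log reduction minus their dark log reduction.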